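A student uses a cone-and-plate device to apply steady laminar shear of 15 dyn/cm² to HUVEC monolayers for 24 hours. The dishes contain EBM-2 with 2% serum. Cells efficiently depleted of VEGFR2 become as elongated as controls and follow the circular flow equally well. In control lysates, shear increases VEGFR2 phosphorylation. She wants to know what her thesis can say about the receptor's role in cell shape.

**1. Can she conclude that HUVECs do not need VEGFR2 to align?**

She can say so only for her conditions. The basal medium can decide the outcome: the knockdown leaves alignment and elongation intact in EBM-2 with 2% serum but suppresses them in M199. Growth supplements do not account for this, because the dependence also appears in M199 with just 2% serum.

**2. Does the phosphorylation show that the receptor is required after all?**

No. It shows that shear activates VEGFR2, which happens in EBM-2 even though the cells can reshape without it.

**3. What should she do next?**

She should prepare control, VEGFR2 and Tie-2 knockdown dishes from each donor, and switch them to M199 or EBM-2, both with 2% serum, four hours before applying equal shear. Tie-2 is required in either medium, so those dishes show whether she can detect a defect. She should then summarize orientation relative to local flow and elongation per dish, and test the medium-by-knockdown interaction. The medium effect is unexplained and thinly documented, so confirming it on her own device matters.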